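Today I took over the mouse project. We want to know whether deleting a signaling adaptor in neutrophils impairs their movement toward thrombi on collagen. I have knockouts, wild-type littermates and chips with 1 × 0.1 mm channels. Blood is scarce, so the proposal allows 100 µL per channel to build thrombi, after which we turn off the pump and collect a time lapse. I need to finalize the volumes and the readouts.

That allowance covers only the preparation. Human neutrophils slow and stop favoring upstream once flow ends or buffer replaces blood, probably because the cue comes from thrombi that are still growing. If mice behave similarly, both genotypes would wander and I would miss a real defect.

I must budget for pumping throughout the movie. At γ = 100 s⁻¹, Q = γwh²/6 comes to 10 µL/min. Ten minutes of growth and twenty of recording require 300 µL plus tubing volume, so I will run fewer channels.

Each gets fibrillar collagen at 0.2 mg/mL and hirudinated blood under three hours old, prelabeled with 1 µM DiOC6 and 2 µg/mL Hoechst. For crawling cells only, I will score speed, heading relative to flow and distance to thrombus outlines updated over time. Each animal's distances get compared with an equal number of random tracks, matched for speed and length, in its own field.

I cannot assume that this transfers to mice. Wild types go first, with a stopped-flow channel alongside, to verify upstream movement and proximity before I spend any knockouts.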